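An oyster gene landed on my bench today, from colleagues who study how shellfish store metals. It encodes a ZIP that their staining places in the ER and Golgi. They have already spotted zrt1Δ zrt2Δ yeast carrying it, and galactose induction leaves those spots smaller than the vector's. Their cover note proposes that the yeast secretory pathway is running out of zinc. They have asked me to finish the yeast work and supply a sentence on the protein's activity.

Every zinc ion that a ZIP removes from the secretory pathway arrives in the cytosol, so a small spot could reflect either change. Even uptake-deficient yeast can apparently suffer from the cytosolic gain. Expression burden is a third possibility, which leaves my colleagues' result unresolved.

The experiment that best separates these is intracellular chelation. It should help cells with too much cytosolic zinc and offer nothing to the other two kinds. I will pour galactose plates with and without 20 µM TPEN, then spot density-matched serial dilutions of both strains. EDTA would mostly act on the medium. If TPEN troubles the vector strain, I will repeat with less.

When I score them, I must put the two oyster ZIP rows side by side. I need more growth on TPEN in that strain itself, because the strains could also converge through damage to the control.

My colleagues will expect a zinc supplement, and I can include 3 mM ZnCl₂ if I have capacity, as smaller additions might hide sensitivity. Recovery would favor their depletion idea. Deterioration would reinforce a TPEN rescue, but without that rescue it might just be metal stress on unhealthy yeast. If neither plate changes anything, I will have no verdict.

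Afterward I will induce both strains and assay the two pools. Transport predicts a weaker ZRT1 promoter-luciferase signal, since cytosolic zinc turns that promoter down. It also predicts less alkaline phosphatase activity, which I will follow at 405 nm with p-nitrophenyl phosphate and equal lysate protein. That decrease would suggest secretory depletion without making it the cause of the small spots.

If TPEN works, my sentence will say that the result is consistent with zinc transport into the cytosol. With only one precedent, indirect assays and a chelator that binds other metals, I should also run zinc add-back and a transport-dead version. I will claim nothing about localization in yeast or toxicity in oysters.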